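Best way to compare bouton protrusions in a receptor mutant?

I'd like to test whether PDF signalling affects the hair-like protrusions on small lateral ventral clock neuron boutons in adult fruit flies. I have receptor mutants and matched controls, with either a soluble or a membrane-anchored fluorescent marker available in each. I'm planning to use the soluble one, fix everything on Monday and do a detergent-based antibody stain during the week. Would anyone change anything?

I would change both the marker and the schedule. A soluble marker can miss these filopodia even in a living brain. With the membrane marker, many can still disappear from the picture after fixing and staining, however good the branches look. Your genotypes could appear alike just because little is left to count.

Take the membrane-labelled flies, dissect one brain at a time without fixing, mount it in saline and image its own fluorescence right away. Alternate mutants and controls, keeping the delay identical.

If processing is what hides the filopodia, as seems likely, following individual terminals should reveal the stage. Image them live, after fixative only, and after detergent and antibodies, then count blind. Should fixative alone prove harmless, you could batch your samples without detergent. Include unfixed brains sitting in saline for the same lengths of time, because if dissection prompts new protrusions, you may see their counts creep upwards.

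Spend Monday starting that check, and book the microscope for fresh brains for the genotype comparison.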